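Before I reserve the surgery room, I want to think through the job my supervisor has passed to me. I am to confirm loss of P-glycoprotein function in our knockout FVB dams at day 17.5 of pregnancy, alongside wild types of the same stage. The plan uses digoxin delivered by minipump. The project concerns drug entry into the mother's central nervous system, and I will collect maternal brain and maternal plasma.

Digoxin in pregnant FVB mice makes me pause over which barrier I am measuring. Late in gestation in this strain, its fetal-to-maternal plasma ratio hardly responds to P-glycoprotein deletion, so it understates the pump's activity in the placenta. A placental question would call for paclitaxel.

My endpoint, however, is the mother's brain. In those same late-pregnant mice, deletion raises digoxin's brain-to-plasma ratio about fortyfold. That is a large response in exactly the tissue, strain and condition I have been assigned, so the usual probe suits the job.

I will load the pumps with 230 µM digoxin and infuse subcutaneously at 1.0 µL/h for 72 hours, starting on day 14.5. On day 17.5, I will collect brain and plasma from each dam and divide the brain concentration by the plasma concentration. A much higher ratio in the knockouts will show loss of efflux at the blood-brain barrier. I am reserving the room and using digoxin as planned.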